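A cell biologist would naturally assume that a protein found in the soluble fraction was soluble in the cell. Yet the gene regulator YAP1 slips off chromatin during lysis and washing, while firmly bound histone controls stay put. Crosslinking the cells beforehand reveals the association.

A photosynthesis researcher might likewise trust a plateau in activity as more EDTA is used to strip part of ATP synthase from cyanobacterial membranes. But EDTA also removes light-harvesting antennae, offsetting the gain in dim light. In each case, a loss caused by preparation passes for a property of the sample.

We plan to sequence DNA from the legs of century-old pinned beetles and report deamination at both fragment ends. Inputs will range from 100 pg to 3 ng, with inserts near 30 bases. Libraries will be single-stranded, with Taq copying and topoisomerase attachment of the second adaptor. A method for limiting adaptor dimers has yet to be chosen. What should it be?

Size selection cannot resolve such inserts from dimers, which makes a uracil adaptor and digestion with uracil-DNA glycosylase (UDG) and APE 1 attractive. But UDG, like EDTA, overreaches. The beetles' deaminated cytosines are uracils too, and losing them would make the specimens seem better preserved. Neither crosslinking nor adding material back applies, so the treatment itself must go.

With ancient extracts, digestion removes the 3′ C-to-T rise even after copying, while yield and mapping stay normal, like the histones. Why 5′ damage persists is unknown. For beetles, this is a suspicion to test.

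1. Substitute an abasic dSpacer for uracil in a short, HPLC-purified, 5′-phosphorylated first adaptor.
2. Omit UDG and APE 1, fill in at 72°C for five minutes, and amplify with a uracil-tolerant polymerase.
3. Test a blank and dilutions to below 100 pg, because dimer suppression weakens at very low input.
4. Sequence one digested comparison library, and plot each end separately for both methods.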